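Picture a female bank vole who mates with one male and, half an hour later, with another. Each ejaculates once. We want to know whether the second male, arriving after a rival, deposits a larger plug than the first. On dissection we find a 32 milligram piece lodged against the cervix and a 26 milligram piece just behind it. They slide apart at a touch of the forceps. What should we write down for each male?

The usual answer is 32 for the first and 26 for the second, and its flaw is assuming that the plug broke where the ejaculates met. The cervical piece can contain protein from both animals.

Call the second male's part of that piece x. His contribution is really 26 plus x, and the first male's remaining material is 32 minus x. If x exceeds 3 milligrams, the ranking reverses. Your balance cannot tell you x, or how much of the first plug was dislodged.

So write down both positions, both weights and the total of 58. Under each male, write "missing", and count this female among your reported exclusions. She still belongs in a retention analysis, flagged as unconfirmed.

To learn each male's plug size, mate him singly after a week or more of rest, or use seminal vesicle mass validated against such matings. Neither recovers what he deposited on this occasion. We have little evidence on how common mixing is, and you would need to isotope-label one male to detect it in your own animals.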